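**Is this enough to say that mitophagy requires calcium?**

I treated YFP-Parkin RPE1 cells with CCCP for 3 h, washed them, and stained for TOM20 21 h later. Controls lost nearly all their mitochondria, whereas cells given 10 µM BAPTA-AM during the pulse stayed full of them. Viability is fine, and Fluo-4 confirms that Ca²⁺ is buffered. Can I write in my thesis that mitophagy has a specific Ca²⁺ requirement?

**Accepted answer**

Not yet. At 10 µM, BAPTA-AM can stall autophagy as a whole. Mitochondria would then remain even if none of the steps peculiar to mitophagy needed Ca²⁺. Living, well-buffered cells can have this problem, so neither of your controls excludes it. Let an LC3 flux assay decide your dose.

1. Set up vehicle and 2.5, 5 and 10 µM BAPTA-AM, each with and without 10 µM CCCP. Load the chelator exactly as you did for imaging.
2. Prepare two wells per condition. Give one 200 nM bafilomycin A1 for the last 2 h of the pulse, and give its partner solvent.
3. Blot for LC3, normalize for loading, and calculate flux = LC3-II with bafilomycin − LC3-II without it. You need the pair, because a strong band alone could mean either induction or failed turnover.
4. Reject any dose at which flux falls clearly below the matching vehicle, however impressive the images. This is the decision that matters most.
5. Repeat your 3 h pulse and 21 h recovery at a dose that passes. Score the percentage of cells retaining more than five mitochondria.

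In your cell type, expect 5 µM to give a weaker block with no obvious loss of flux. That weaker effect is the one you can interpret. Support for this window is narrow, and a nonsignificant difference does not prove normal flux, so examine the size and spread of the change across your replicates. If only flux-suppressing doses preserve mitochondria, chelation cannot justify your sentence.

If the effect survives, use live imaging to see whether fragmentation, Parkin recruitment or perinuclear clustering is affected. Also try equimolar EGTA-AM, which binds Ca²⁺ much more slowly. Inhibition by BAPTA alone suggests fast, local signals but could still be off-target. Finally, seek genetic support by silencing the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together.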